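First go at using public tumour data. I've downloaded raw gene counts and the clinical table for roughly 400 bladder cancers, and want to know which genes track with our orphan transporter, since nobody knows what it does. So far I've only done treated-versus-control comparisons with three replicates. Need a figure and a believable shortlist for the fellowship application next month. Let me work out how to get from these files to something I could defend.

My best route is to correlate the transporter with every gene across the tumours, adjust for the big differences between them, and replicate in a second cohort. There are no groups to compare this time, because the variation among patients supplies the signal.

First I'll keep one primary tumour per patient, retain genes with at least 10 counts in 20% of samples, and run DESeq2's vst with an intercept-only design. Then I'll check that the transporter is well expressed and varies, and plot it against the leading principal components, stage and batch.

Many genes' counts aren't proportional to library size, so vst can leave trends that create or hide correlations, even with a clean PCA. I'll correlate every normalised gene, especially the transporter, with log library size from the filtered raw counts. Without dependence, about 95% should fall within ±0.1.

The main trap is that bladder tumours differ hugely in luminal versus basal subtype and in stromal and immune content, so a raw list could simply describe a subtype. I can call subtypes with consensusMIBC if these are muscle-invasive, and get stromal and immune scores from ESTIMATE. I'll regress those, plus sex and batch, out of all genes using limma, then calculate Spearman correlations on the residuals. If genes track library size, I'll add its log to that model (RUV-III with pseudo-replicates is a more involved alternative) and check that known co-expression survives. I'll keep the unadjusted results too, since subtype specificity is itself a clue.

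With 400 samples even weak correlations are significant, so I'll start with an absolute rho above 0.3 and FDR below 0.05. Genes neighbouring the transporter get flagged, because shared copy number changes can explain them. Running fgsea on the full ranking with Hallmark and Reactome sets should suggest a function, even if few individual genes pass.

Next I'll test my top 50 in an independent cohort such as GSE13507, first checking that its array covers the transporter, and shortlist 10 to 20 that agree in direction and remain convincing. If it isn't covered, I'll look for another RNA-seq cohort, or fall back on bladder cell lines in DepMap, repeating the library size check in either.

The figure can show expression by subtype, the top pathways, and discovery against replication correlations with my shortlist labelled. Two weeks for analysis and one for replication leaves time to write it up as a hypothesis that the fellowship's knockdown experiments will test.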